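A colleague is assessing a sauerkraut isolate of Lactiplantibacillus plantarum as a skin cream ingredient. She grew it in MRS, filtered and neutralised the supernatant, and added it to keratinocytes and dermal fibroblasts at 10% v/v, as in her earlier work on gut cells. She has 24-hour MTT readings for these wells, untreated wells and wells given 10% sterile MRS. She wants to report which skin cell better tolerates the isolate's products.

Most people would begin by dividing each supernatant reading by its MRS control. That works only if the control cells are healthy, and tolerance of MRS can differ tenfold between lines. Roughly 3% can halve the signal of bronchial BEAS-2B cells in a day, so a gut cell dose is no guide for skin. Where broth dominates, the ratio compares two damaged cultures, even after neutralisation.

She should first titrate sterile, pH-matched MRS on both cell types under her assay conditions, halving from 4% to 0.0625% and extending towards 40% if they cope. Supernatant gets the same series. Viability is 100 × (treated − blank)/(untreated − blank), and each cell type's ceiling is the highest broth dose leaving about 90%.

She can then choose one dose within both ceilings, divide supernatant viability by broth viability, and compare the cells there. If the two curves overlap when plotted against untreated cells, she has shown no toxicity beyond the broth's. Until then, her 10% plate is only a reference point.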